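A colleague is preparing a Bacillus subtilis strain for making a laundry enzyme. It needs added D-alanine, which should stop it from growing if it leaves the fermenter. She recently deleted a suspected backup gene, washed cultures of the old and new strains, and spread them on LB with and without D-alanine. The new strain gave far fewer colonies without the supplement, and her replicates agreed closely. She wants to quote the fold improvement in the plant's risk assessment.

That figure needs a second medium behind it. D-alanine goes into the cell wall, so a mutant that makes barely enough may burst on LB and never be counted. Her deletion could have removed the sturdy escapees while leaving the fragile ones.

She should autoclave 75 g/L brain-heart infusion with 20 g/L agar, autoclave 200 g/L sucrose with 10 mM magnesium sulfate separately, and combine equal volumes. Each washed, independent culture of both strains then goes onto this agar and LB, with and without D-alanine. Once counts stop rising, she should restreak candidates on the selective agar they came from and divide confirmed escapees by viable cells plated on that medium. The assessment should give frequencies and strain ratios with confidence intervals for both media, and rest on the highest frequency.

In E. coli, such agar can reveal around ten times more escapees and erase an apparent improvement. That rests on few strains and cannot be applied to Bacillus as a multiplier. Her own paired plates will show whether the gap exists.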